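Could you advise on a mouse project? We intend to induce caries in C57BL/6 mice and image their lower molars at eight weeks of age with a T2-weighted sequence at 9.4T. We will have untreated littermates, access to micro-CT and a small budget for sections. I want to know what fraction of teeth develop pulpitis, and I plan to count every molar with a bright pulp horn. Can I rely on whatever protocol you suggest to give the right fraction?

Hold off on counting horns. In young rats at 7T, healthy horns are nearly always bright with no inflammation, so your rule would call almost every sound molar diseased. Whether mice at 9.4T behave alike needs checking.

Scan carious mice and littermates with identical settings, and score the images blind to group. Stain a few sound molars for CD43 and CD68, including a deeply carious molar as a positive control. If the sound horns are bright and uninflamed, brightness limited to a horn counts neither for nor against pulpitis. If they are not, validate brightness against histology before using it.

Next, sort lesions by micro-CT into middle-third dentin, inner-third dentin and pulp exposure. Look for brightness wider than the littermates' under deep lesions, and for darkening around exposures. Both accompany inflammation in rats.

No, this protocol is not guaranteed. It is a workable visual reading whose diagnostic accuracy has not been established even in rats. Since your fraction must include early cases, calculate it from histology on randomly chosen teeth, and use MRI to help locate advanced disease.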